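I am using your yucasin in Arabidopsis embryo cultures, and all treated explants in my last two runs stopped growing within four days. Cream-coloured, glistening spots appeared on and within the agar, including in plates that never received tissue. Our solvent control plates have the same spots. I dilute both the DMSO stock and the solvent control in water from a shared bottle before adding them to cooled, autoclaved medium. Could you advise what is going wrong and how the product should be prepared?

The spots are almost certainly bacteria or yeast, most likely from the shared water. Their presence in solvent controls and tissue-free plates points away from the yucasin and explants, and growth within the agar means they entered before it set.

Please autoclave and discard the affected plates, and replace the water and any solutions made with it. To confirm the source, spread 100 µL of the old water on LB agar and incubate at 25 to 28 °C for three to five days.

Omit the water step, which can also precipitate yucasin. Dissolve the powder in fresh DMSO at 50 mM (10.6 mg/mL) and store aliquots in sterile tubes at −20 °C, protected from light. If you filter the stock, use a 0.2 µm PTFE membrane. Add it directly to medium at 50 to 55 °C and swirl. Using 100 µL per 100 mL gives 50 µM, with 0.1% DMSO as the matching control.

Before dissecting again, incubate empty plain, DMSO and yucasin plates for five days. If even the plain ones develop spots, check your autoclave cycle, dishes and pouring technique.

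Contamination could also be masking an excessive dose, so include 10, 25 and 50 µM next time. Freshly dissected immature embryos can die if plated straight onto yucasin, so give them and the controls one day on medium without it first. If explants still stall on clean yucasin plates while controls grow, lower the concentration.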